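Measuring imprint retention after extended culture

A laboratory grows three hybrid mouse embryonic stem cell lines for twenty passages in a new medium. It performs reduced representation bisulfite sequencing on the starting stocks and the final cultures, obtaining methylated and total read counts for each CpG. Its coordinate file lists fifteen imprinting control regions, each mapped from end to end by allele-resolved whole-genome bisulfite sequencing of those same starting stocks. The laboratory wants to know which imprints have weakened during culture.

Average the CpGs inside the listed intervals. Doing so can mislead when coordinates are borrowed from a general catalogue, whose approximate boundaries may divide a region or cut it short. In that case, gaps and flanks must be inspected for a continuing imprint pattern. Here, the full extent of allele-specific methylation was measured in the very stocks under study, so the intervals need no merging or extension.

The calculation proceeds as follows.

1. Keep CpGs with at least 20 reads in every sample. A common set of sites prevents differences in coverage from appearing as differences in methylation.

2. Select the sites within each of the fifteen intervals. Add no margin, because that would bring in DNA already found to lie outside the imprinted region.

3. Calculate methylation at each site as 100 × methylated reads / total reads.

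4. For each sample and region, take the mean of all retained sites. Include them regardless of statistical significance, since averaging only the sites that changed exaggerates loss.

5. Check that the starting stocks lie near 50%, as expected when one parental copy is methylated and the other is not. A region can only reveal loss if the imprint was present at the outset.

6. Subtract each line's starting score from its final score. A final value still near 50% is consistent with retention, a value near zero indicates severe loss, and an intermediate value suggests partial loss or a mixture of cells. Note whether the three lines agree.

7. Report both scores, their difference and the number of CpGs used. List any region without adequately covered sites as unassessable, rather than as retained.

Because the regions were defined without reference to the final cultures, the choice of boundaries has not been tuned to the losses being measured. The resulting table can be interpreted directly.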